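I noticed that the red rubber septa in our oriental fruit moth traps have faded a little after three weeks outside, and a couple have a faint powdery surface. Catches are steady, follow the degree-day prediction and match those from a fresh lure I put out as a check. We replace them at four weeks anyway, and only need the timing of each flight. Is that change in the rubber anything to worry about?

No, that is ordinary weathering. Sun and air fade red rubber and can leave a chalky film or surface bloom, and neither tells you much about the pheromone remaining. Your fresh lure comparison is the test that matters, and together with the degree-day agreement it shows that the lures are doing their job for flight timing.

Carry on replacing them at four weeks, with no need to wipe them or adjust your counts. Keep each septum shaded under the trap roof and the spares sealed in the freezer, and take used ones out of the orchard so they don't compete with the traps.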